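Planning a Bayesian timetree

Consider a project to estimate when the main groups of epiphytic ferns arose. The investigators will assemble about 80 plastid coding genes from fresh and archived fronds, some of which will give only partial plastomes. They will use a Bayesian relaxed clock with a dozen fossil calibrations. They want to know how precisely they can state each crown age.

The customary answer is the credible interval from one converged analysis. That interval describes uncertainty given the chosen samples, alignment, model and priors. It does not show what other reasonable choices would produce, and neither does a well-supported topology.

The distinction can be large. In at least one plant family dated by treePL with a single outside fossil, alternative treatments of the same reads put a genome's crown age 15–20 million years apart while leaving its backbone almost intact. This has not been established for ferns or Bayesian clocks. A dozen fossils may steady the dates, and the following procedure tests whether they do.

Begin with sample completeness. Build matrices requiring about 15%, 50% and 80% of genes per sample, which here means 12, 40 and 64 genes. Date each and record the intervals. Confirm that each fossil still attaches to its intended node, since severe filtering can remove most species. None of these cutoffs is known to be the most accurate. If nuclear or mitochondrial genes are added later, date them separately.

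Examine alignment next. Choose a modest set of genes, covering the taxa that define the target crowns and all calibrated nodes. Align it once with a codon-aware method and once without. Estimate branch lengths and dates on a single fixed topology, using identical settings. Where the ages agree, one alignment will serve. Where they differ by more than the interval to be reported, inspect the alignments and, as a first attempt, date the complete data under both.

Regardless of that outcome, test the dating assumptions on one tree. In treePL this means varying smoothing and calibration bounds. The corresponding choices here are the prior on rate variation and the fossil calibration densities, which should be altered one at a time.

The investigators should describe unmoved fern crowns as stable to the choices tested, and publish every other crown as a range, naming the choice responsible.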